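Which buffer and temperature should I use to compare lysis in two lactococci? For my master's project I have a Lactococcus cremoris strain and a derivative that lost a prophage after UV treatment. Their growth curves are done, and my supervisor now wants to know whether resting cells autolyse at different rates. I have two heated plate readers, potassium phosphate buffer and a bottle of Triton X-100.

Use detergent-free buffer at 37 °C as your key test, within a set covering 30 and 37 °C, each plus and minus 0.05% Triton. Detergent makes membranes leaky and can make different strains look alike, whereas buffer alone at 30 °C may leave both nearly intact. Put washed cells from at least three separate cultures per strain through every treatment, and compare the fraction of OD600 lost, treatment by treatment. This advice has a narrow evidence base, so rerun the set on a second day before trusting a gap.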